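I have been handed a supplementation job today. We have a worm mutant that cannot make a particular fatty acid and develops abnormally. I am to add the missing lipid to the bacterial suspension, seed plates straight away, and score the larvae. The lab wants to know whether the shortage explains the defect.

I need a negative to mean something, and the free acid can fail here even when the lipid matters. Its salt probably shares that weakness. I will therefore order the methyl ester.

I'll start at 50 µM, adding 0.5 µL of 100 mM ethanol stock to the bacteria per millilitre of agar, with matching solvent controls. Evidence for the ester's advantage is narrow, so I'll titrate and run the acid alongside. If nothing rescues, I'll measure the lipid in washed worms before ruling it out.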